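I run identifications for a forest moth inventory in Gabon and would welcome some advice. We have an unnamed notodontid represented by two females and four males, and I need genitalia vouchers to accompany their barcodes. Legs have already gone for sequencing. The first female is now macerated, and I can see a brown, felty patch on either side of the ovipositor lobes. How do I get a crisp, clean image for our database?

Leave those patches where they are until you have recorded them. They could be dirt, but female Mimallonidae can hold apparently male-derived setae in pockets at that position. Washing discards such material, and even careful extension may push out the bulk of it. This is barely documented and may not apply to notodontids, so let your specimen decide.

Settle her in a fresh dish of dilute ethanol and make sharp, stacked images of both the upper and lower surfaces with the ovipositor unextended. Lift away only scales that obstruct the view. Write down where each patch lies and how dense it is.

With another set of tools, search a male's valve bases, membranous pockets and preservative for thick, detachable setae.

Now extend the female gradually under the microscope, bottling material from each side separately, and image her again from the same angles. Check the recovered material against setae from both sexes. A match with the male suggests transfer, although it cannot prove that they are one species.

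Make your clean database image afterward, and archive the earlier images and contents with the voucher.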